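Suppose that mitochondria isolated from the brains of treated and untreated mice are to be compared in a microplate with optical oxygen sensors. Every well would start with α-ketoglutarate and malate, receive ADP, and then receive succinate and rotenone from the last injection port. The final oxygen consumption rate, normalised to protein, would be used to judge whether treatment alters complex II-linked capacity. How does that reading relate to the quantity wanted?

Write each reading as R = f × C, where C is the succinate rate after glutamate/malate and f is the fraction retained after α-ketoglutarate/malate. Rotenone blocks complex I but leaves earlier substrates in the well, and in mouse brain mitochondria f is about 0.6 or less, possibly through oxaloacetate inhibition or competition for succinate transport.

Between groups, R₁/R₂ = (f₁/f₂) × (C₁/C₂). Because f need not match, equal readings can conceal capacities a fifth apart, and a common correction factor simply cancels.

Therefore measure C directly. Start these wells with glutamate/malate, and give α-ketoglutarate its own wells.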